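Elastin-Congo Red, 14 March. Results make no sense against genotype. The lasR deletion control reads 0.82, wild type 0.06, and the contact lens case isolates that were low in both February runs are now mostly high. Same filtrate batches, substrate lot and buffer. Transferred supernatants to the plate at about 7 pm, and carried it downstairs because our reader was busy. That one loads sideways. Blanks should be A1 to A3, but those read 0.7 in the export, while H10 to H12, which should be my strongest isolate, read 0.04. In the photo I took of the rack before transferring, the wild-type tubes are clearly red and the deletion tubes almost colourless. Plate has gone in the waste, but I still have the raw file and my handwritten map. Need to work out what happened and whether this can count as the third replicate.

I almost certainly read the plate rotated by 180 degrees, probably when loading the sideways reader. That swaps A1 to A3 with H12 to H10, so the blanks are really 0.04 and my strongest isolate 0.7. The photo shows the controls were right before transfer.

I'll keep the raw file untouched and remap a copy, reversing both rows and columns: A becomes H, B becomes G and so on, and each column becomes 13 minus its number. Then I'll check it against my handwritten map. The controls are the test, since I inferred the rotation from the corners: wild type should come out high and the deletion near blank. Any empty wells should also land in the right places.

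If that one correction fits throughout and agrees with the photo, I can count the run, recording the rotation and filing the evidence with it. Agreement with February shouldn't be my criterion. Since I used the same filtrate batches, it is a third technical replicate, and biological replication needs fresh cultures.

If mismatches remain, I'll suspect a transfer error and repeat from the filtrates rather than reassign individual wells. Next time I'll mark A1, check it against the reader's tray and keep the plate until I've looked at the export.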